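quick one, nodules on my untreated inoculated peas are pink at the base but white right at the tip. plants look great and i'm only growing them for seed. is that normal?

Yes, that's completely normal. Pea nodules keep growing from the tip, so the white end is young tissue that hasn't started fixing nitrogen yet, and the pink part is where the work is being done. They'll turn green or brown from the base as they age and the pods fill, which is normal too.

Carry on as you are, with no need for nitrogen fertiliser, and pick the pods for seed once they're dry and papery.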